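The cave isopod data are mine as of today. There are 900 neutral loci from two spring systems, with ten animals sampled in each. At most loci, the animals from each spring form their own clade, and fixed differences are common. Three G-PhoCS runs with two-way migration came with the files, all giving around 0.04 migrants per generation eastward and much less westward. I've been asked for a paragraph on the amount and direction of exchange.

Normally I'd read size and direction off the posterior, which can mislead above about one migrant per generation. There, reruns may change the amount or flip the direction, probably because the populations are nearly panmictic. But these springs are sharply distinct, with separate clades and many fixed differences, and the runs agree far below that level. The ordinary reading holds. I'll report low, mainly eastward gene flow, list each run's estimates for both directions with their credible intervals, and let those intervals determine how firmly I word the asymmetry.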